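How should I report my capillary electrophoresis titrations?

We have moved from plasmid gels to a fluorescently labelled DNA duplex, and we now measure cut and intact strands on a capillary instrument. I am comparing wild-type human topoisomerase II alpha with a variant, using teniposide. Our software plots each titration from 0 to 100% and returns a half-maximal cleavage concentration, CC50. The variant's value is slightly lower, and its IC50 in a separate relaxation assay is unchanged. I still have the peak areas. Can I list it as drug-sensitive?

Best answer: A CC50 is defined against the top of its own curve, so it carries no information about how much DNA was cut, whichever instrument you use. Your software gives a tiny response the same height as a large one. The IC50 does not settle the matter either, because teniposide could still inhibit the variant while trapping very few cleavage complexes. For now, you can say only that potency appears retained and the classification is undetermined.

Go back to the peak areas and turn off the scaling. For each injection, calculate 100 × cleaved signal / (cleaved signal + intact signal), which gives the percentage of input strand cut. Make sure the reactions contained matched enzyme and DNA concentrations and that the drug reached saturation. Also compare drug-free relaxation activity, because a half-dead protein stock can imitate resistance.

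Next, fit each enzyme separately:

cleavage = baseline + A × c^h / (CC50^h + c^h)

The drug concentration is c, the Hill slope is h, and the baseline comes from that enzyme's own no-drug reactions. A is the maximum cleavage added by the drug. Divide the variant's A by the wild-type A and estimate the uncertainty from independent replicates. This ratio is the number you are missing.

If the ratio is near one and potency is preserved, list the variant as sensitive. A much smaller ratio, or a clearly higher CC50, supports biochemical resistance. A fall to about a fifth or less is a substantial loss, but there is no validated threshold, so describe milder falls as partial responses. With a nearly flat curve, the lower CC50 may simply be fitting noise.

The mathematics applies to human enzymes, but the experimental evidence comes from a few bacterial variants, and it does not tell us how common this is in yours. Test otherwise identical cells if you can, bearing in mind that drug-sensitive topoisomerase II beta could hide resistance.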